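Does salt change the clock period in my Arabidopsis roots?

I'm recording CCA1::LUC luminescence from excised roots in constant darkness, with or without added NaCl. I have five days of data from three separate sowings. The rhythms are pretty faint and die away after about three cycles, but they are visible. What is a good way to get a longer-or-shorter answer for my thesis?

Most people would run one curve fitter and put the periods through a t-test. With three faint cycles, though, your choice of estimator can decide the answer. Fading waves may become lopsided, moving their tops, bottoms and flanks by different amounts. The same roots can then look significantly faster by one measure and significantly slower by another.

Detrend and smooth the traces, then choose one time window. For every root, get a period from a damped cosine fit and four others from the average gaps between peaks, troughs, rising crossings of the mean and falling crossings of the mean. Test salt against control five separate times, shuffling labels 10,000 times within sowings, and apply Bonferroni correction. Don't average the methods, because their disagreement is what you need to see.

Put all five results in your thesis. If they point the same way, report that direction and the range. One effect alone is only suggestive. If significant results point both ways, say you could not establish a consistent change.

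The evidence for these reversals is limited and may not carry over to roots, so check with a second reporter, such as TOC1::LUC.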